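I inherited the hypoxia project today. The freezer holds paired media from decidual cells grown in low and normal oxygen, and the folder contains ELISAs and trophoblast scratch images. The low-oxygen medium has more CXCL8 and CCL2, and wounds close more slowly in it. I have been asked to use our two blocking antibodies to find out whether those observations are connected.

I should remove only the extra chemokine. These cells probably need the baseline amount, so flooding them with antibody could keep them slow and hide a real rescue. I'll run twofold dilutions in the scratch assay, with each antibody alone and both together, in both media, beside matched isotypes. I want the lowest dose that brings low-oxygen closure up to the normal-oxygen isotype level without slowing the normal-oxygen wells. Since the evidence for this is slim, I'll also add graded recombinant chemokines to normal-oxygen medium.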